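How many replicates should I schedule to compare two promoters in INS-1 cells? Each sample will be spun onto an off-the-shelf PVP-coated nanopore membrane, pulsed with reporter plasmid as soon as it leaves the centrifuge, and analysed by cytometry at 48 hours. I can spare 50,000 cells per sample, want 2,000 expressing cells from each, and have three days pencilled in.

Your numbers assume that cells are ready for delivery the moment they touch down. Yet cells driven onto a surface may not have bonded to it, and transfer across such a loose contact is probably inefficient.

On your membranes, expect few expressing cells. You could miss your target on all three days and overlook a real difference between promoters.

Settle the surface before the schedule, because spinning won't compensate for it. PVP-coated, bare and apparently even fibronectin-coated polycarbonate deliver very little to freshly spun INS-1 cells. Alumina delivers dramatically more, probably owing to quicker adhesion and sealing. Get membranes with about 12 nm applied by atomic layer deposition, and pilot them with your exact timing. Count the expressing cells actually recovered at 48 hours, then use that yield and its variation between days to set your replicates.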